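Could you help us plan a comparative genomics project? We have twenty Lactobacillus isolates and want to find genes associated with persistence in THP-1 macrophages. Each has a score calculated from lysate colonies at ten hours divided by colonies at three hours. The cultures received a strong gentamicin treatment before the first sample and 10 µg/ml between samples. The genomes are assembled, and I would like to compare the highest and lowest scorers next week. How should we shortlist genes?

First, remeasure persistence with no antibiotic between the two samples. Macrophages take up gentamicin over time, so even a low dose can push sensitive isolates down your ranking. Your gene search could then return determinants of drug susceptibility.

1. Run killing curves for all twenty isolates in the cell medium. Select the lowest dose that kills every one within two hours.
2. Allow one hour of uptake at roughly one bacterium per cell, wash three times, and treat for two hours.
3. Rinse three times, plate baseline lysates, and give the remaining wells warm medium free of all antibiotics.
4. Plate supernatants immediately, partway through, and before washing and lysing at ten hours. If outside counts are appreciable beside lysate counts, improve the kill and rinses or shorten the incubation.
5. Recalculate final count / baseline count, and use those scores for gene associations, allowing for relatedness among isolates.

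The effect's size in your organisms is uncertain, and no formula can repair the old scores. Include matched wells at 10 µg/ml, and set aside differences that occur only there and mirror gentamicin sensitivity.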